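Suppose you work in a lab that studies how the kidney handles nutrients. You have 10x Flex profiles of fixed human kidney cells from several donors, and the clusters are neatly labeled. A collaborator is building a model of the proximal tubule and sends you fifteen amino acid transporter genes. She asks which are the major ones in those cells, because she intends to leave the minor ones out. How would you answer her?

Most people would average the gene counts over the cluster and sort them. But think about what you would be sorting. Each total usually combines about three probe pairs, and those three can be wildly unequal, sometimes by more than a hundred times. Imagine two equally abundant transporters. One has three good probes, and the other has just one. The second could look a third as abundant, and your collaborator might delete it from her model.

So the habit I want you to form is to look at the probes first. Take the raw probe-by-barcode matrix and throw out barcodes that aren't cells. Pool your donors and conditions. Work out the mean for each probe, leaving the zeros in. Now divide each mean by the highest mean for the same gene, and call that r. If you want to show her the fraction each probe supplies, divide by the sum of those means instead.

Draw a histogram of r, and try removing everything below 0.2. Be careful with genes you can hardly detect, because their ratios are unstable. Count what is left, and use that same set in every sequencing run, or you may manufacture a batch effect. Then, cell by cell, add each gene's surviving probe counts and divide by the number of survivors. Normalize after that, and sort again. Why not just divide by three? Because the nearly silent probes would still drag their gene down.

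Now challenge your answer. Does each transporter's loudest probe appear in the cell types you expect? It could be binding something else. Did you discard a probe that matters in a rare population? Does the order hold at 0.1 and 0.3, and with the original totals?

We don't yet know that this procedure gets closer to the truth, and it won't give you molecules per cell. Send her both rankings, and mark the transporters whose place depends on the calculation. If her software needs whole-number counts, give it the sums.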